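Two extra bands above a PCR product look like two new splice isoforms, but I gather they may be neither. When long and short isoforms are amplified together, their strands pair into looped hybrids that can run slowly. The general point is that a procedure can add to the variety it reports.

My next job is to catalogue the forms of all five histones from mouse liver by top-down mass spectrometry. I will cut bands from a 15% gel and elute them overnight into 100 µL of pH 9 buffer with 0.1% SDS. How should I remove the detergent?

I would normally reach for acetone, but a cleanup can also make new species if its ingredients react. Here precipitation corresponds to the PCR, and satellite peaks to the extra bands, although the change is probably covalent: base is thought to condense acetone into products that attack protein. The resulting +98 Da series would pad my catalogue and weaken the real peaks. H1 can also become undetectable, which no analogy would have told me.

Neither ice nor haste reliably helps, so I will use trichloroacetic acid, which retains H1 and gives a pellet that redissolves. I will add 33 µL of 100% (w/v) stock, for about 25%, leave it on ice for 30 minutes and spin. Cold acetone will serve only for two washes of the acidified pellet.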